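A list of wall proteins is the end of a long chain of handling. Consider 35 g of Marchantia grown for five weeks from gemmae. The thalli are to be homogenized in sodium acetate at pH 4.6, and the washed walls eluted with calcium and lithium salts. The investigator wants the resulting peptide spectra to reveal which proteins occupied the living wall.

Homogenization mixes phenolics with oxidases, generating dark products that bind proteins. Browning thus depends on oxidation, which total phenolics cannot predict.

Dithiothreitol (DTT) acts through its thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). With pKa 9.2, roughly one molecule in 40,000 is reactive here, probably explaining why DTT alone fails. Because gel filtration leaves the color behind in the sample, an acid-active reductant must be present from the outset.

Hence, supply 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and polyvinylpolypyrrolidone, reset to pH 4.6, before homogenizing. The mechanism is unproven, but a TCEP-free control tests the benefit.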